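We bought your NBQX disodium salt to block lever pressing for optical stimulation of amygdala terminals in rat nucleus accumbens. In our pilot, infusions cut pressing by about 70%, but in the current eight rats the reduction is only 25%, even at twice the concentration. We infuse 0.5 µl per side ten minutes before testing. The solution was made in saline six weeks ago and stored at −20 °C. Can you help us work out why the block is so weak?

My first suspicion is that the NBQX isn't reaching the stimulated terminals, since doubling the concentration should have offset a modest loss of potency. Compare injector length, projection and coordinates with the pilot, aiming within about 0.5 mm of the illuminated tissue. Check flow before and after each infusion, track a bubble in the line, infuse over two minutes and wait another minute before withdrawing. A mix of strongly blocked and unaffected rats would favour placement or delivery.

Next, stimulation may be stronger in this cohort. A saturating reward can conceal a partial block, and antidromic spikes can recruit amygdala outputs beyond the drug's reach. Measure fibre output, then retest at a power or frequency that supports about half-maximal pressing. Also examine the first 15 minutes separately, as the block can fade in long sessions.

Degradation is less likely, although six weeks exceeds the usual one-month guidance for frozen solutions. Make a fresh solution using your batch's molecular weight, including water content, confirm it dissolves fully and freeze single-use aliquots.

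I'd compare fresh drug, old drug and saline in counterbalanced order at the pilot dose and settings. If only fresh drug works, the solution was responsible. If both are weak, reduce stimulation, and if that fails, infuse dye and check its position against the fibre tips.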